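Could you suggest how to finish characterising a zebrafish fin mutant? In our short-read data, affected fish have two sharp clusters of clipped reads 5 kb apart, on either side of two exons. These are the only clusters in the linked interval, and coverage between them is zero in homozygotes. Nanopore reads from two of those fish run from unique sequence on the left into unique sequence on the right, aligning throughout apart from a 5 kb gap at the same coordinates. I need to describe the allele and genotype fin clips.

Report a 5 kb deletion and build an ordinary PCR assay for it.

Clipping can point to the wrong place when carriers have DNA missing from the reference, whose reads collect on a matching repeat at an intact site. Your nanopore reads already cross the entire variant from one unique flank to the other, with no extra sequence, and they account for both clusters. You can accept these breakpoints without amending the reference.

Use the split short reads to define the junction to the base, noting any microhomology, and give the coordinates with the assembly version. Work out whether losing the two exons shifts the reading frame.

For genotyping, use three primers: a common forward primer in the left flank, a reverse primer inside the deleted segment, and another reverse primer in the right flank. Aim for short, distinguishable products, such as 200 bp for wild type and 300 bp for the mutant. Validate them on all three genotypes, then check cosegregation. Rescue or an independent allele can test whether the gene explains the fin defect.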